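When you prepare recombinant tau carrying both O-GlcNAc and phosphate, don't count on enriching the glycosylated protein by reversed-phase HPLC at the end. O-GlcNAc transferase (OGT) modifies tau incompletely, and a C8 column enriches the product while it is unphosphorylated. Phosphorylating first is tempting, because heavy ERK2 phosphorylation raises glycosylation about 1.4-fold. However, on limited evidence, tau phosphorylated by ERK2 or brain extract gives no enrichment detectable by MALDI-TOF, even with only four or five phosphates.

One possible explanation is that the mixture of modified forms prevents separation. Alternatively, some separation occurs, but varying phosphate counts hide the sugar's mass.

Glycosylating first is a workable route, though a better final occupancy or yield than the reverse order isn't established.

1. Incubate 0.83 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.

2. Heat at 75°C, centrifuge, and fractionate on C8 with 21.5–41% acetonitrile in 0.1% TFA over 25 minutes.

3. Confirm that sugar content varies across the peak, using MALDI-TOF (203 Da per GlcNAc) and click labeling. Pool the richest fractions.

4. Lyophilize, desalt, reglycosylate and refractionate the poorly modified fractions. After two rounds, expect to keep about a third of your tau, averaging two GlcNAc per molecule, with the main site, S400, about 60% occupied.

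5. Phosphorylate the enriched tau at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. With brain extract instead, use 10 µM tau for 24 hours with okadaic acid, adding 10 µM PUGNAc to inhibit sugar removal. Heat, centrifuge, desalt and lyophilize.

6. Compare phosphate count (80 Da each) and NMR site occupancies with an unglycosylated control.

Prior glycosylation leaves near-saturating ERK2 phosphorylation at about 17–19 phosphates and changes the total from extract only slightly. Most sites change little. With extract, however, sugar at S400 lowers nearby S404 phosphorylation by nearly a third, whereas ERK2 phosphorylates that site completely either way. A serine carrying sugar cannot itself be phosphorylated.

This applies to full-length S262A tau in vitro. Other proteins, other separations, and different or weaker kinase treatments remain open, so pilot your own system. Glycosylate phosphorylated and unphosphorylated samples identically, fractionate, and compare sugar per protein across each sample's fractions. Judge by click labeling, which doesn't depend on resolving masses.

If both samples enrich, choose the order by yield and site pattern. If neither does, try another separation or protein ligation. If only the unphosphorylated sample enriches, glycosylate and enrich first, then phosphorylate and verify the sites you need.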